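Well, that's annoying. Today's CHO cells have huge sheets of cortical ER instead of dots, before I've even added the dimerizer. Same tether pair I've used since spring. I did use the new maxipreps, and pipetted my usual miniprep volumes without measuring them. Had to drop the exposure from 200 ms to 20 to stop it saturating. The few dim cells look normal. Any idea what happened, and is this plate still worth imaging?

You almost certainly transfected too much DNA. Maxipreps are often several times more concentrated than minipreps, and cleaner DNA can transfect better too. At high levels, tethers can zip ER onto the plasma membrane without dimerizer, which fits both the tenfold brighter signal and the normal dim cells.

I wouldn't use this plate for quantitative data, since the bright cells have already lost their baseline. It is worth ten minutes as a pilot, though. Find cells that look normal at your usual 200 ms and add dimerizer to confirm that the new preps respond.

For the next transfection:

1. Measure both maxipreps and any leftover minipreps to work out your old DNA mass and ratio.
2. Dilute the maxipreps to matched working stocks, such as 100 ng/µL.
3. Try the old mass, half and a quarter. If the minipreps are gone, try 50, 150 and 400 ng of each plasmid per 35 mm dish. Keep total DNA constant with empty vector.
4. Image at your usual time and pick the dose that gives dots at 200 ms.

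If sheets persist at normal brightness, sequence both preps to check that you grew the right constructs.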